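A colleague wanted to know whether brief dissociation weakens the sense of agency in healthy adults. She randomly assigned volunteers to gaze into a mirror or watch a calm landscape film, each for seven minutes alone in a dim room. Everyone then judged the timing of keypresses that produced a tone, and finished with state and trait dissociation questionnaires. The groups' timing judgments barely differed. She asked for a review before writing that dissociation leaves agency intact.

That conclusion does not follow, because both groups may have been dissociating. Passively watching a nature film alone in dim light is itself a mild induction. It raises absorption, and in people with average or high trait dissociation it also raises depersonalization/derealization (DPDR). Such a control might hide about half of the effect, although that figure is very uncertain. She should rerun the study as follows.

1. Most importantly, give controls a neutral factual article, matching the room, lighting, and duration. Say, "Please read this article until I ask you to stop." Keep the film only as a third arm.

2. Collect trait scores on a separate day, so the induction cannot color them.

3. Score DPDR and absorption separately at baseline, after induction, and after the timing task. Start that task immediately and keep it short, since the state can fade within about ten minutes.

4. Record predictions. In average and high dissociators, DPDR should rise with mirror and film but change little with reading, while absorption should rise in every arm. Low dissociators may show no DPDR change. Warning people about facial illusions brings no consistent benefit.

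5. Fit state score ~ condition × time × trait, with a random intercept for participant. Contrast reading with both inducing arms combined, then film with mirror.

6. Estimate the control's own change at low, average, and high trait levels. If its DPDR climbs, similar group outcomes cannot show that dissociation has no effect.

7. Add an agency questionnaire alongside the timing task. High dissociators may report reduced agency even after reading, so the measures can disagree.

The evidence comes mainly from students in one laboratory, and support for an effect on implicit agency is modest. Reading has had little testing and can still raise absorption, so she needs step 6 even after changing the control.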